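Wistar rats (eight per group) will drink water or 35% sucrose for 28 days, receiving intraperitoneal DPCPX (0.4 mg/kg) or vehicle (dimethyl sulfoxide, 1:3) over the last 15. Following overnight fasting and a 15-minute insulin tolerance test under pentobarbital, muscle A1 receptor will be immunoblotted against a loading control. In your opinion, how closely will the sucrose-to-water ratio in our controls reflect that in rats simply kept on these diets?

The controls differ from rats simply kept on these diets in receiving vehicle injections and undergoing the terminal procedures. Both diet groups share these treatments, so any proportional effect cancels in the ratio. Distortion requires a treatment to affect muscle A1 receptor differently according to diet.

Dimethyl sulfoxide could do so in principle, since its antioxidant and anti-inflammatory actions might soften the response to sucrose. However, assuming an injection of about 1 mL/kg, a 1:3 mixture delivers roughly 0.3 g/kg daily. This is a modest dose, far below overt toxicity, and muscle receives it only after dilution through body water. It would have to reverse a substantial part of the response to continuous 35% sucrose to alter the conclusion, which is unlikely.

Fasting, pentobarbital and insulin can rapidly change adenosine release, phosphorylation and receptor trafficking. An immunoblot of whole muscle lysate, however, measures total receptor protein, which should barely change in 15 minutes. An overnight fast allows more time for turnover, but is shared by both groups and is unlikely to erase four weeks of adaptation. The sucrose bottles must be replaced with water so that both groups really fast.

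The sucrose-to-water ratio in the vehicle controls should therefore closely reflect that in rats simply kept on the diets, with any discrepancy probably smaller than the ordinary scatter of an immunoblot with eight animals per group. It can reasonably be reported as the diet effect, with the vehicle and sampling conditions stated, and additional uninjected groups are not needed.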